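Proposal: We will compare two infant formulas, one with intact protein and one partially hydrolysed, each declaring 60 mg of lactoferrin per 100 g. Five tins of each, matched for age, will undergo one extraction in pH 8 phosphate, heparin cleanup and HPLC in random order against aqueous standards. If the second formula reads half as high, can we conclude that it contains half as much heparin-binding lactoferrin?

Review: The comparison assumes that two different materials give up the same fraction of their analyte. Each reading is really content multiplied by recovery, so a difference in ease of release or capture looks exactly like a difference in amount.

Plain phosphate often recovers lactoferrin well from formula. With partially hydrolysed products, however, recovery is nearly complete in some hands and roughly half in others. The procedures differ in the number of extractions, but that has not been shown to be the cause. Your entire difference could therefore arise at the bench, and you would be accusing a manufacturer unfairly.

Please add spike recoveries for both products, beginning with two warm phosphate extractions. Where recovery is below 90%, use pH 6.0 phosphate with the full combination of 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Both declarations are under 100 mg/100 g, so consider two or three extractions with this buffer too. Because it is supported by only one lab, demonstrate adequate recovery from both formulas before interpreting their ratio.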